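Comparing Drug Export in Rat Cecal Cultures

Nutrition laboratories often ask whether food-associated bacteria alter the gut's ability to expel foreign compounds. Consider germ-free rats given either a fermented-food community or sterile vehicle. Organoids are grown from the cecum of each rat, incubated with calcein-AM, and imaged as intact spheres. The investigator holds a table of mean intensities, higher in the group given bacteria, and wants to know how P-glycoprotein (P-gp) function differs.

Calcein-AM reports efflux reliably when samples hydrolyze it at similar rates and the pump faces the medium, as in an acute inhibitor test on one cell line. Neither condition can be assumed here. Bacterial colonization may produce a large induction of carboxylesterases, which generate the fluorescence, alongside a rise in P-gp. Brightness and pumping can then increase together. In addition, cecal spheres, like conventional colonoids, usually face apical side inward and retain what they export. The intensity table is consequently compatible with stronger, weaker or unaltered P-gp function.

A sound comparison uses an activation-free substrate and gives access to both epithelial surfaces.

1. Characterize the cultures. Determine esterase and P-gp expression at the passage being tested, and measure initial calcein-AM cleavage in lysates, normalized to protein. Evidence that induction persists and accounts for brighter organoids is sparse, which makes this check necessary. The rates reveal confounding but are not correction factors.
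2. Establish the geometry. Co-stain P-gp with an apical marker, prepare monolayers on permeable filters, and test each group's barrier by electrical resistance or a paracellular tracer.
3. Measure transport. Follow digoxin or rhodamine 123 from apical to basolateral (A to B) and the reverse, each with and without tariquidar, which is more selective than cyclosporine A.
4. Calculate the result. Permeability is P = J/(S × C0), where J is the amount transported per unit time during the linear phase, S is filter area, and C0 is initial donor concentration. The efflux ratio, P(B to A)/P(A to B), should move toward unity on inhibition.
5. Compare the groups. Treat each rat's inhibitor-sensitive efflux as one observation, and examine any discrepancy with apical transporter abundance.

Where spheres must remain whole, measure luminal relative to epithelial rhodamine 123, with and without inhibitor. Where only calcein images exist, report their intensities and state that hydrolysis and export cannot be told apart.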